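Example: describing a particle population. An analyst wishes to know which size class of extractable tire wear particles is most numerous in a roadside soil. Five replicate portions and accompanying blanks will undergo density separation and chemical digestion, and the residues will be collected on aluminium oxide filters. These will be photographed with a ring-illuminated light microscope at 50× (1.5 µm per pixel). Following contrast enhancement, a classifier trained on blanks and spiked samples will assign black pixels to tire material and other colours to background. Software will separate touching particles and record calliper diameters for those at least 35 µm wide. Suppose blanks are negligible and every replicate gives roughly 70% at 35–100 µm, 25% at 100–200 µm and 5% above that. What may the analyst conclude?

Negligible blanks and agreement among five replicates show that neither contamination nor subsampling explains the pattern. The sizes depend on where the classifier draws each outline, so it is worth estimating what would happen if diffraction fringes were assigned to background. Such fringes would be roughly one or two pixels wide, trimming perhaps 3–6 µm from a diameter. The smallest recorded particle spans about 23 pixels, and one at the 100 µm boundary spans about 67, so only particles close to a cutoff would change class. A few would slip from the middle class into the smallest, while others would drop out of the smallest altogether. To reverse a lead of 70% to 25%, about a third of the smallest class would have to be truly over 100 µm, which a few micrometres of trimming cannot plausibly produce.

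The analyst may conclude that, among extractable tire wear particles of at least 35 µm in this soil, the 35–100 µm class is the most numerous, making up about 70% of the count.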